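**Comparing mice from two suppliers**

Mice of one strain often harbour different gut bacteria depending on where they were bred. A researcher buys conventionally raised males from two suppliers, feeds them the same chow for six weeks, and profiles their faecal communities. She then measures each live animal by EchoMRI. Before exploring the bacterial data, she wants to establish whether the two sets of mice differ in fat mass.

EchoMRI fat readings are comparable between intact mice whose caeca are of similar, normal size. Trouble begins when a group has a greatly enlarged caecum, as germ-free mice do, because its contents may be scored as fat. Blinded depot dissection is then required.

Both suppliers' animals were conventionally raised, so each should have a caecum of around half a gram despite their differing bacteria. The researcher can therefore use her scans directly. She should compare grams of fat between suppliers, include lean mass as a covariate if adjusting for size, and report the confidence interval.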